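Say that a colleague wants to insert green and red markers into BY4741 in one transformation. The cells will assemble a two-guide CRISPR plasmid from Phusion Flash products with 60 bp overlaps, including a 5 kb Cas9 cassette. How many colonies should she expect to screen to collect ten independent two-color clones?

Selection requires only the marker and origin. If a fraction c of colonies assemble everything, and a fraction d of those integrate both donors, she needs about 10/(c × d) colonies.

Omissions limit editing more than mutations, and Phusion Flash-made Cas9 assembles poorly, so address c first. Re-amplify purified, diluted parts with 20-base primers at their extreme ends, alongside assembled plasmid and water. If only the plasmid amplifies, remake the plasmid parts with lower-fidelity PrimeSTAR GXL, which improves integration roughly 1.5-fold, and retest. Then divide ten by the two-color fraction on her first plate.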